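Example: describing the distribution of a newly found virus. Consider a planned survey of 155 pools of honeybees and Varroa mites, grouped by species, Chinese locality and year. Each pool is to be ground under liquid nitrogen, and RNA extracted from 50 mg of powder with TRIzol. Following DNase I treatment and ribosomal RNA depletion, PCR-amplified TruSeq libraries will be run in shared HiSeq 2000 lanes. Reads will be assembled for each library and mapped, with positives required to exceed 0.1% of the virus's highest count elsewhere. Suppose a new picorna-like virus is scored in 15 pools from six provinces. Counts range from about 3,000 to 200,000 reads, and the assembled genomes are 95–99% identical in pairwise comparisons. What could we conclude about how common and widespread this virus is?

Libraries sharing a lane are sorted by index sequences, and a small fraction of reads can be assigned to the wrong one. Powder or RNA can also carry over during preparation. Either route puts copies of the source's virus into other libraries, so we should ask whether one rich pool could account for the other 14.

The numbers say it could not. The cutoff is 0.1% of 200,000, or 200 reads, and the weakest positive has 15 times that, well above the misassignment expected on this instrument. More decisively, each library yields its own genome. For a picorna-like virus of roughly 9,000 bases, 95–99% identity means about 90–450 differences between any two assemblies, whereas contamination would produce essentially identical copies. These are distinct viral variants.

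We can conclude that the virus is geographically widespread, occurring in at least six provinces, and was detected in 15 of 155 pools, or about 10%. That is a detection rate among pools, each of which could contain one carrier or many, so it should be reported as such, with bee and mite pools listed separately. The survey would describe a genetically varied virus with a broad range in China, found in a minority of the collections sampled.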